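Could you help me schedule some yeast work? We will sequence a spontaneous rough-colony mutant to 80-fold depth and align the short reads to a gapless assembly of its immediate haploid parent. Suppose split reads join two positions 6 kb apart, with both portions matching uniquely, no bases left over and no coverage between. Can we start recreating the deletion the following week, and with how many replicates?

At that depth, a 6 kb hole will not be a chance gap in sampling. You are, however, inferring junctions from partial alignments. That can go wrong when a sample contains DNA missing from the reference, because its reads may gather on a matching repeat and mimic a break at an undamaged site.

That error needs extra sequence and a repeat to receive it. Your reference is the complete parental genome, and every base of the split reads has one home in it, so you can take the coordinates as called. Order the oligos and start that week. Make three independent deletion strains, and plate them alongside the parent and the original mutant.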